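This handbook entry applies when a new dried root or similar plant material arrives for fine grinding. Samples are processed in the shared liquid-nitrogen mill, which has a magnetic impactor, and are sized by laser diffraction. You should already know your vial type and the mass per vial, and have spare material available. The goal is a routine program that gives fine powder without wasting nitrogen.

1. Enter 5 minutes of precooling and four 3-minute cycles with 1-minute cooling pauses, so that the tissue stays brittle.
2. Run separate working loads at 10, 8, 12 and 15 per second. This is the essential step, because simply choosing the maximum can double particle size, and added time does not repair the loss.
3. Select the lowest D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the fraction of volume at diameter dᵢ. Read the 90th-percentile diameter too, since this mean can hide coarse fragments.
4. With the rate fixed, test cycle lengths from 1 to 5 minutes. Stop where size levels off, because further milling wastes nitrogen and may cause clumping.
5. Repeat the selected and adjacent rates on new loads, since the optimum can be narrow.
6. Recheck after any change of material, mass or vial, because these starting values have little evidence behind them. Do not copy them to ball or rotor mills, which move differently.

When no sample can be spared, run four 4-minute cycles at 10 per second.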